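Find extra responding T cells in a mouse's lymph node, and you might decide that the regulatory cells meant to restrain them have failed. Yet suppression can be real. The regulators probably keep responders in the node, while unrestrained cells depart and go uncounted.

The opposite mistake awaits anyone testing drugs that stimulate autophagy, the cell's recycling system. Autophagy both produces and consumes the marker LC3, so in already busy cells a good drug can lower it. In both cases, what remains depends on departures as much as arrivals.

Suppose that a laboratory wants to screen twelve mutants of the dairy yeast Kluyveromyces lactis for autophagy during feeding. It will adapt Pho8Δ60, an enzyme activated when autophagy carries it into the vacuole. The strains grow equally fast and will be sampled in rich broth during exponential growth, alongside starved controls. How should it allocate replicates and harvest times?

The schedule depends on whether a stored product can fairly represent an ongoing process. With rapid removal, even unequal inputs leave similarly small stores. Growth thins out the activated enzyme much as emigration empties the node and digestion clears LC3. Although this loss is equal across strains, it pushes them all toward background, so extra replicates might only repeat a false negative. Starved controls, which hardly divide, would give no warning.

In baker's yeast, a mutant with constitutive autophagy can look normal in rich broth, probably through such dilution. Arresting division with 200 mM hydroxyurea for four to eight hours lets its signal build without inhibiting TORC1, the nutrient sensor that restrains autophagy. For the dairy yeast this is a suspicion, so schedule a pilot first. Check that the dose stops division, preserves TORC1 activity and leaves wild-type signal unchanged. Then budget for at least three cultures per strain, split with and without drug, and sampled at zero, four and eight hours.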